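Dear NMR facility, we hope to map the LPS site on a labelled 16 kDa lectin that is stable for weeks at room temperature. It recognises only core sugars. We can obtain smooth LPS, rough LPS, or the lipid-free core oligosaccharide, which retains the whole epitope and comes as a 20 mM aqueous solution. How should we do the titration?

Decay during acquisition needn't concern you with so stable a protein. Choosing the smallest ligand does raise the question of availability, since trimming a molecule can leave it too insoluble to fill a site. That is why lipid A binders can look inactive with rough LPS, and are better started on smooth LPS, whose O-antigen improves dispersal.

That failure, however, requires a poorly soluble ligand. Your oligosaccharide has no acyl chains and dissolves far above the protein concentration, so an O-antigen would have nothing to rescue. Use the core fragment in matched buffer, add it in ordinary molar steps, and map the amides that move.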